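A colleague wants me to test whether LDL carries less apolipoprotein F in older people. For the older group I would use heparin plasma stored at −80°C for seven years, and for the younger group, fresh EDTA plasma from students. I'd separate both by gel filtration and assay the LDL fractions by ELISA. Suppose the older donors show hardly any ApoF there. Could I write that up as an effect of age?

A quick write-up would blame the donors' age for something the tubes' age could produce. Bench experience is that storage at −80°C takes about a fifth of the ApoF out of the LDL peak by six months, and most of it in the long run. With donors and anticoagulant differing too, I couldn't assign the gap to any single cause.

The cleanest design is to collect from both age groups in one anticoagulant and run everything within two months. If I'm confined to banked material, I need young donors whose heparin plasma is equally old.

In those samples I'd assay from before LDL to past albumin, using size standards to find the 96 kDa ApoF peak that arises in storage. It is probably ApoF released from LDL, so I'd total concentration times fraction volume across both peaks and divide by the plasma volume loaded. That total isn't shown to match the original level.

I'll drop the comparison with fresh student plasma, request matched young samples from the bank, and report the two-peak sums as estimates.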